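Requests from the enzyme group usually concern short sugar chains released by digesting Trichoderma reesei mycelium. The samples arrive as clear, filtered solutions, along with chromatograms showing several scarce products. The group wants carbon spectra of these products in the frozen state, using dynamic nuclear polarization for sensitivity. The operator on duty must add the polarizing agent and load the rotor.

Ordinarily we just mix in the radical, which can leave intact mycelium unenhanced because its walls apparently resist entry without grinding. These sugars are already in solution, so that flaw does not apply.

1. Bring the sample to 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), so that it freezes as a glass.
2. Mix by pipetting, because the radical reaches dissolved molecules freely.
3. Load the rotor, cool it to about 100 K, and confirm enhancement of the sugar peaks as usual, since that determines how many scans you need.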